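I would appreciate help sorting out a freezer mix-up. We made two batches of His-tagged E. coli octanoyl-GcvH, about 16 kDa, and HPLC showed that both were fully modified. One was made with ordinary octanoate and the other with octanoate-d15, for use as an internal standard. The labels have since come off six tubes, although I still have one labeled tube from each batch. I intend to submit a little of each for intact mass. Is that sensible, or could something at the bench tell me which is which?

Intact mass is the right test, so go ahead and submit them.

There is a bench shortcut when the question is whether GcvH carries an octanoyl group at all. This small acidic protein migrates anomalously, and its octanoylated form runs below the apo form on 12% SDS-PAGE despite the slight mass gain. That separation depends on one form having a chain that the other lacks. Both of your batches are fully modified and differ only in isotopes, so they have essentially the same charge, shape and detergent binding. They will run together on SDS and native gels alike.

Number the six tubes and desalt a small sample from each, along with samples from the two labeled references. Have all eight measured by electrospray in one session, with blanks between them to limit carryover. After deconvolution, the deuterated protein should be about 15 Da heavier than the ordinary one.

Match each unknown to a reference using its main peak. Oxidation adds 16 Da, so check the ordinary reference for such a satellite before interpreting any minor heavy peak. Then relabel the tubes.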